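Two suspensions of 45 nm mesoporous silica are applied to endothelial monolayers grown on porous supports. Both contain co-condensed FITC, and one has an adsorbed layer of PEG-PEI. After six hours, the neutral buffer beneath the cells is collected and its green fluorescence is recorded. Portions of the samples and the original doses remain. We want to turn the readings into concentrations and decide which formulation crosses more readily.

Write the reading as F = B + kdqC, where B is background, k is instrument response, d is dye per silica mass, q is emission per dye, and C is silica concentration.

At fixed gain, the background-corrected coated-to-bare ratio equals R × C(coated)/C(bare), where R = (dq)coated/(dq)bare. Signals therefore compare concentrations only if R = 1.

Cationic charge suggests R above 1, yet you should anticipate roughly 0.05 to 0.2, nearer 0.05 for spheres this small. Because support for these values is narrow, determine R by reading identically washed formulations at equal C.

To equalise q, bring samples to 1 M NaOH and rock overnight, dissolving the silica. The ratio at equal C then approaches d(coated)/d(bare), so any shortfall from 1 suggests dye loss.

To account for d, dilute each original dose in the same buffer and digest these standards alongside. At 490 nm excitation and 520 nm emission, each slope equals that formulation's kdq, giving C = (F − B)/slope.

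This counts leaked dye as particles. Inside cells, pH changes q again, so R cannot yield uptake ratios.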